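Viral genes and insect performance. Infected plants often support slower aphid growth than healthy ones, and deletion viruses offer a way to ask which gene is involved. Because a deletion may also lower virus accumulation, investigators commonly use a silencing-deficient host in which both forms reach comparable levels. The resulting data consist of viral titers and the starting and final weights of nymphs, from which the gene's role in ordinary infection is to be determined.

Weight cannot settle this question, because the host mutation may alter the cause of poor growth. Similar weights therefore show neither that the mutant is a faithful substitute nor that the gene is inactive.

Include mock, intact and deletion treatments in both genotypes, with verified titers. Follow at least 24 day-old nymphs per group for five days, expressing growth as ln(final weight/initial weight) divided by days. Transfer every group to healthy wild-type plants and measure a second interval. Separately, obtain 12-hour electrical penetration graphs from roughly 15 adults per group, examining phloem ingestion over the whole recording and each half.

Against mocks of the same genotype, deterrence appears as less ingestion and a growth rate that recovers. Toxicity is inferred when ingestion is normal or raised and growth stays depressed. Other combinations are ambiguous, so recovery alone is insufficient.

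The decisive comparison is with intact virus in the normal host. A deletion virus that reproduces this mechanism shows that the gene is not required as a trigger, although it may assist accumulation. A different mechanism confined to intact virus in the mutant reflects a latent activity. The supporting evidence is limited, so classify each new system afresh.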